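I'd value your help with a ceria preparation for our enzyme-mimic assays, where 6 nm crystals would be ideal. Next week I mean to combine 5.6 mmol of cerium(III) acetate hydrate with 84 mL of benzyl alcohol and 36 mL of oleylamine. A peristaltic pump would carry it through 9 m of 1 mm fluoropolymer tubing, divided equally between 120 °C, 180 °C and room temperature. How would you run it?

I would add a water stream, because your mixture will plug that tubing by itself. Water prevents this, boiling and all.

Give the salt 10 minutes at 130 °C, then stir it into your liquids at room temperature. Deliver that at 2 mL/min and water at 1.5 mL/min to an unheated T-fitting. Fix the outlet in a vented, shielded receiver in the hood. After three washes with ethanol and cyclohexane and room-temperature vacuum drying, expect nearly a gram from the hour's run. About four-fifths is ceria, so use thermogravimetry to set your assay concentrations.

"Could I count on that for a whole afternoon, and what if it blocks anyway?"

You can count on it for about 200 mL of this feed, but beyond that its reliability is an open question. On longer runs, watch for deposits and recheck the particles. If it blocks, stop, let it cool and replace the line. Dilution or wider tubing would be my first experiment. Your 120 mL is within range, so run it with water.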